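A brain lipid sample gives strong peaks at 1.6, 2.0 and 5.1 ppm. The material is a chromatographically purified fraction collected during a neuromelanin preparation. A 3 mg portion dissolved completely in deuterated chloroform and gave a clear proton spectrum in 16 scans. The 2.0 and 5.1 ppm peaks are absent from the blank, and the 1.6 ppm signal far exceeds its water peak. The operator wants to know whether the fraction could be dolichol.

When only a sliver of a solid dissolves, as with intact neuromelanin in DMSO, loosely held traces can rival its real signals. Such samples need repeated extraction of the pellet and a diffusion measurement before assignment. This fraction dissolved completely, however, so nothing has been selectively enriched, and the strong peaks represent the bulk material.

Assign the existing spectrum normally. The 1.6, 2.0 and 5.1 ppm signals fit dolichol's methyl, allylic methylene and olefinic protons, respectively. Compare shifts and integrals with a standard, allowing for water near 1.6 ppm.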